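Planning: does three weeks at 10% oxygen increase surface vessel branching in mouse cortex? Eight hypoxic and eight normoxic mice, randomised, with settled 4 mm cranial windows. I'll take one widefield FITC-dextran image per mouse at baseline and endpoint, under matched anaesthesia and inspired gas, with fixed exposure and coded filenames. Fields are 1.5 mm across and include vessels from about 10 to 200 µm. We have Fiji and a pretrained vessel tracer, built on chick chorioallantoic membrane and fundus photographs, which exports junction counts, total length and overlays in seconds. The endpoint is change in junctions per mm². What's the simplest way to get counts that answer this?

Before choosing software, I should work out how much counting there is. Sixteen mice imaged twice give 32 images, each covering about 2 mm². If a field holds something like 50 to 150 surface junctions, that is roughly 3,000 clicks, or about a day at ten to fifteen minutes per image. A 10% increase would be only about ten extra junctions per field, so a handful of systematic mistakes could create or erase my result.

Could the tracer be that accurate? It learned on different tissues and contrast, whereas I have bright vessels over a glowing capillary background. Pial arteries also cross veins constantly, and a flat skeleton tends to call those crossings junctions. Stable errors would largely subtract out against baseline, but these may not stay stable. Three weeks of hypoxia can widen vessels and make them more tortuous, merging neighbours and adding apparent contacts in just one group. To rule that out I would have to annotate images from both groups at both times, which is much of the entire job, and retraining would take longer still.

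Acute dilation worries me less, since anaesthesia and inspired gas are matched, and the windows have settled, so surgical healing should contribute little and equally. Haematocrit, however, could climb from about 45% to 60%, leaving roughly a quarter less plasma per volume of blood and more haemoglobin to absorb light. Fixed exposure won't correct that. It could push faint branches below an automatic cutoff, although I should still be able to follow most 10 µm vessels by eye.

I'll count all 32 by hand with Fiji's multipoint tool and skip the tracer. I'll crop each pair to the same landmark-matched area, hiding time point as well as group, and fix one rule beforehand: count only true joins between vessels of at least about 10 µm, excluding crossings. Then I'll compare change per mm², eight mice against eight. I'm fairly confident this is the quickest route to believable counts.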